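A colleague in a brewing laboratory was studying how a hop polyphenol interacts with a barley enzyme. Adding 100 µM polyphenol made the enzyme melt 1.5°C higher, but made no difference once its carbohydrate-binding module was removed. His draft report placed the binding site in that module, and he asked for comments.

The assignment is premature, because a detergent sticking weakly to the module could give the same result. Melt both constructs with 100 µM CHAPS in matched solvent, and compare its shifts from vehicle with the polyphenol's. If they match, melting cannot locate a site. Detergents can push melting temperatures down as well as up, and reports vary, so check which way and how far this enzyme moves. Name the module only if an independent titration, such as surface plasmon resonance, levels off at a believable stoichiometry and the constructs agree.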